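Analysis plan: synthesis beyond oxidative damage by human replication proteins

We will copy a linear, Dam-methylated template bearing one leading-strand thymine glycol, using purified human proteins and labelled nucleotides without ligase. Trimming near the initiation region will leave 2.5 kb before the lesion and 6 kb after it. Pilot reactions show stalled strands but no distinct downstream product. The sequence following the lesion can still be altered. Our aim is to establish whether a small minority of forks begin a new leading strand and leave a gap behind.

The conventional selection cuts just beyond the lesion and counts resistant molecules as gapped, but lagging-strand daughters can also survive a cut at 20 nucleotides. Because restart gaps can exceed 85 nucleotides, we will place three unique sites for duplex-specific enzymes at about 20, 50 and 85.

Full-length DNA will be electroeluted from a native gel. Aliquots will receive DpnI plus the nearest one, two or three enzymes, followed by native and then denaturing electrophoresis.

Survivors will be classified by their nascent strands. Re-primed daughters should yield a 2.5 kb stalled strand and a restart strand of 6 kb minus the gap. Fragments of a few hundred nucleotides will indicate lagging-strand contamination. Cleavage far downstream will not count as confirmation, since both daughters are duplex there.

We will adopt the shortest window that removes Okazaki fragments and retains both long strands. Both must disappear with undamaged template and without an essential initiation factor.

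Recovery will be reported as a lower bound. These distances come from qualitative yeast evidence, so we will recalibrate if human primases leave shorter gaps.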